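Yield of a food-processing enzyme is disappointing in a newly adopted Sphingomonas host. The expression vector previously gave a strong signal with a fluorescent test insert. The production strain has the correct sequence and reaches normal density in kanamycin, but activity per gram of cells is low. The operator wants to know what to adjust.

Bulk activity averages producers with any plasmid-free cells that withstand selection. In Rhodopseudomonas palustris CGA009, gentamicin is the default because kanamycin, although adequate for pBBR1-mRFP, can fail when cargo or origin changes. Your species needs its own comparison.

Time wild-type arrest with each candidate antibiotic, then allow ten days for survivors on drug-free plates. Favor quick, irreversible action. Next, run qPCR on mid-exponential total DNA from the production strain itself, dividing marker copies by those of a single-copy chromosomal gene. If the ratio is below one, try another marker before a higher dose.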